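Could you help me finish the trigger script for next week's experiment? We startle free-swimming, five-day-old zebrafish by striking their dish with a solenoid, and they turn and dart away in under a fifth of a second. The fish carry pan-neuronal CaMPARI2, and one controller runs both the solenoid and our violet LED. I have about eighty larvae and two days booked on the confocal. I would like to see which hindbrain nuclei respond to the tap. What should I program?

Make the controller wait 750 ms after each tap, then switch on the 405-nm light for 250 ms. You might expect to have to catch the calcium as soon as the fish stops, but CaMPARI2 labels these bursts best when light arrives some 500-750 ms after the stimulus. Starting at 250 ms could cost a third to half of your enrichment in the best hindbrain regions, and your fish will agree less well.

Not every lab finds the same thing, so spend forty larvae checking it. Divide them among 250, 500, 750 and 1,000 ms, choose your auditory and reticulospinal regions in advance, and keep the delay that labels them strongly and reliably.

Loop about 100 times with 45-s gaps, having metered roughly 1.1 W/cm² at the dish. For control siblings, including some in the pilot, move the flash to the 250 ms just before the tap. Film both groups, since the fish can see the flash and their startle rates need to match.

Finally, align the stacks to an atlas, divide each region's red/green ratio by its control median, and take log2.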